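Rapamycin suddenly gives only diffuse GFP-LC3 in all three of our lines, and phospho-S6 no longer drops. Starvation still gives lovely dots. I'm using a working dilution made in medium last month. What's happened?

Your rapamycin working dilution has most likely gone off. Rapamycin is unstable in aqueous medium and also sticks to plastic, so little may be left after a month, even in the fridge. Persistent phospho-S6 shows that mTORC1 isn't being inhibited, while the starvation response shows that the reporter and autophagy machinery are fine.

Discard it and dilute a frozen DMSO stock into warm medium immediately before use. Use your previously effective dose, typically 100 to 200 nM. A 100 or 200 µM intermediate in DMSO gives a convenient 1:1,000 dilution and avoids the precipitation you can get when concentrated stock hits medium.

One line is enough to check. Compare vehicle, freshly diluted rapamycin and starvation, adding 250 nM Torin 1 if you have it. Blot for phospho-S6 and total S6 after one to two hours, and score puncta at your usual time.

- If fresh rapamycin works, the old dilution was responsible and you can carry on.
- If it fails but Torin 1 or starvation lowers phospho-S6, suspect the stock. Check the dilution arithmetic and look for precipitate, then try an untouched aliquot or new powder.
- If phospho-S6 drops but puncta are sparse, the drug is active. Add 100 nM bafilomycin A1 for the last two hours and compare with bafilomycin alone, since rapamycin is often a weaker inducer than starvation.

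Keep the DMSO stock in single-use aliquots at −20 or −80 °C, protected from light, and let tubes reach room temperature before opening so they don't collect water. Torin 1 can cover you while awaiting new powder, although it also inhibits mTORC2 and shouldn't be substituted within a set of replicates.

Also look back at experiments that used this dilution. Potency will have declined gradually, so even runs that seemed to work may have received a lower dose, and any you need quantitatively are worth repeating.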